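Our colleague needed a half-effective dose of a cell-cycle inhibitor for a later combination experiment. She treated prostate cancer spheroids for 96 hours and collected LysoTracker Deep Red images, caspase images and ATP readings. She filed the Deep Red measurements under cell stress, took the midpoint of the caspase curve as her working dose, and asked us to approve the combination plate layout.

The working dose should be recalculated first. Caspase reports apoptosis, but an inhibitor can greatly reduce viable tissue by stopping growth at severalfold lower concentrations. Her dose could leave little room to detect any contribution from the second drug.

The measurements she set aside address this directly. Deep Red concentrates in the living periphery of a spheroid, making total fluorescence a viability readout. She should expect it to decrease with dose even under arrest, because reduced size outweighs the small gain in mean intensity.

She should normalize each total to vehicle, fit a falling curve, and read the EC50 halfway between its plateaus. If there are two drops, each needs its own EC50. The first probably reflects reduced growth and the second killing, so she should center the combination doses on the effect she wants to examine.

Finally, she should overlay her ATP curve, expecting midpoints within about a factor of two. The dye has been checked with only a few drugs and can miss a phase, so any disagreement needs resolving before she prepares the plates.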